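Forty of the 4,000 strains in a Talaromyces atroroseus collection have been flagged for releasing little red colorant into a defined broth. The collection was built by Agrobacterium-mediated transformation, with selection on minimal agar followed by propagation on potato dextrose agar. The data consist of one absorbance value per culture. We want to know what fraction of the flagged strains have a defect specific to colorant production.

Absorbance is proportional to biomass multiplied by output per unit biomass, so a fall in either factor creates a hit.

Let N strains include a fraction f of auxotrophs, each flagged with probability p. They contribute Nfp of the Nh hits, where h is the overall hit rate. Their share is therefore f × p / h.

Without the required nutrient, biomass stays tiny and p nears one. Here h is 0.01, so the share is about 100f. One auxotroph per thousand strains would supply four of the forty.

Setting f to zero assumes that transformants fed themselves during selection. However, they shared that agar with bacteria and untransformed hyphae, which are plausible, though unproven, nutrient sources.

The share must therefore be measured. Grow equal numbers of washed spores from bacteria-free, single-spore isolates separately on rich, antibiotic-free minimal and screening media for a week, with parental controls. Confirm suspected requirements by restoring growth and color with supplements. Set those strains and other poor growers aside. The number remaining pale at normal biomass, divided by forty, estimates the specific fraction.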